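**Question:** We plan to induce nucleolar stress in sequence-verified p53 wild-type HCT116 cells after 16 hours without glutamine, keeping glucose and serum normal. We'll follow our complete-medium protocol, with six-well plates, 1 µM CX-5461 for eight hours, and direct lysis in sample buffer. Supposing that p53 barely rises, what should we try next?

**Best answer:** Most people would ask about mutant p53, but your sequencing covers that.

I'd look at the treatment strength, which stays fixed while the cells' circumstances change. A working response is invisible if its threshold moves above what you apply. Chlamydia researchers can miss starvation-induced loss of a transcript's far end by merely omitting tryptophan, probably because the effect needs the deeper shortage that harsher treatments give.

Your 1 µM could be similarly mild, sending you after a downstream defect that isn't there. Without glutamine, that dose can fail to lower pre-rRNA in the first place. The resistance is unexplained, and uL5 and uL18, which pass the signal to p53, are still translated. Around 10 µM can restore both responses.

Try vehicle, 1 and 10 µM, with and without 4 mM glutamine. Alongside p53, measure pre-rRNA by RT-qPCR of the 5′ external transcribed spacer, using each medium's vehicle as reference. If neither moves, keep suspecting the dose. Look downstream if pre-rRNA alone falls.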